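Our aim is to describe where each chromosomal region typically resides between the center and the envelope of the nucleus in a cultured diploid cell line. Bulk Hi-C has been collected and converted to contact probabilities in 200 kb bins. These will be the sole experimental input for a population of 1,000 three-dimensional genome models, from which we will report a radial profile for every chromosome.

The final threshold for contacts between chromosomes will be about 0.002, set separately from the threshold within chromosomes. We will work downward from frequent contacts, alternating assignment and optimization at each level. A pair with probability p occupies about 1,000 × p models, so the last additions will appear only twice. They look dispensable, but their sheer number organizes the nucleus, and stopping at 0.008 would skew the profiles. Few restraint violations will not justify stopping, since omitted contacts are never scored. The threshold is untested against ligation noise, so we will validate with lamin DamID.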